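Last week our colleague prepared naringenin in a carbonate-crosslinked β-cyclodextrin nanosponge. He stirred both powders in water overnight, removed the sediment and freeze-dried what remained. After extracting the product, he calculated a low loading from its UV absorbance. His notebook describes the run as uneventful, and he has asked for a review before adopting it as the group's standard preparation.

Water is nearly everyone's first choice because it pushes guests into cyclodextrin cavities. Here it leaves most naringenin undissolved and probably unable to enter, while the discarded sediment takes loaded carrier with it.

He should confirm that the nanosponge tolerates absolute ethanol, then dissolve 100 mg naringenin completely in 10 mL and add 50 mg carrier. After 48 hours of stirring in the dark, he should filter and dry the solid. A gain approaching tenfold is plausible but rests on limited evidence, so identically filtered water and 50% ethanol batches should inform the final choice.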